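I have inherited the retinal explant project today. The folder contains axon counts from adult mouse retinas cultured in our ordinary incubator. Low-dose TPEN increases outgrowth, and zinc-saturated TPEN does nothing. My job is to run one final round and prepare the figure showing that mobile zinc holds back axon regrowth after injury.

I can't label that figure "zinc" yet. In air, TPEN can pull Cu(I) from tight binding sites because oxygen traps it on the chelator as Cu(II). Saturating TPEN with zinc stops that too, so either metal fits these counts.

I need vehicle, TPEN, PSP-2 and PSP-2 carrying equimolar Cu(I), side by side at doses the neurons tolerate. PSP-2 gets into cells and selectively binds Cu(I). If it boosts outgrowth and loading cancels the boost, copper is implicated. If it does nothing, I must verify that copper fell before leaning toward zinc.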